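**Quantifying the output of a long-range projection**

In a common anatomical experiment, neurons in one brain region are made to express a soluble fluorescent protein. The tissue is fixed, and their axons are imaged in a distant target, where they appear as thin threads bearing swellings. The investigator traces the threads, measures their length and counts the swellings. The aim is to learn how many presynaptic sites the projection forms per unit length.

The count N divided by length L gives raw varicosity density. Because fluorescence follows axonal volume, this includes mitochondrial bulges and hollow thickenings while omitting synapses between swellings. Neither a size cutoff nor a second scorer reliably removes the bias. Instead, calculate

bouton density = p × N / (s × L),

where p is the fraction of varicosities that are synaptic and s is the fraction of presynaptic sites detected optically.

No universal values exist. A third or so of swellings may be non-synaptic in one preparation and few in another, while missed synapses may range from a few percent to about a quarter. Evidence is sparse, laboratories differ, and pathway effects have not been separated from method effects. Check both fractions whenever conclusions depend on them:

1. Image axons and labelled blood vessels confocally. Acquire volume electron microscopy (EM) of the same tissue, spanning at least 40–50 µm in each dimension.
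2. Fit an affine registration to vessel branch points.
3. Trace EM axons crossing a 5 µm box at a labelled axon's predicted position. Reject those straying more than 5 µm from its course. One usually remains after about 40 µm, though parallel bundles probably require more.
4. Confirm identity with independently marked varicosities, then use these landmarks to match neighbours.
5. Check the optical tracings against EM, since errors can be common even with around 1% of axons labelled.
6. Score every optical varicosity for synaptic specializations to obtain p, and search the intervening shafts to obtain s.
7. Apply the formula, carrying uncertainty in both fractions and resampling axons or animals.

Without calibration, report raw density with a labelled sensitivity range, stating the assumed p and s and never presuming that they cancel. A p near 0.6 is a provisional choice only for confocal counts closely matching fixed mouse layer 1 axons from primary motor or secondary somatosensory cortex, and it says nothing about s. Do not assume any calibration transfers across pathways, cell types, regions, fixation or scoring criteria, or to live imaging or synaptic markers.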